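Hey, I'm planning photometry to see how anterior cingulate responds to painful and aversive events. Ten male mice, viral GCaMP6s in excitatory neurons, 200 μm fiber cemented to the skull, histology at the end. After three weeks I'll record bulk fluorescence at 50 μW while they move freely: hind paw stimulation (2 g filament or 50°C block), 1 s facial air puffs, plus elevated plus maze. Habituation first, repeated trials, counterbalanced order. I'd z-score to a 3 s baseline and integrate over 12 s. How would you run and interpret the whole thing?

Paw stimuli and air puffs provoke movement just when a neural response is expected, so the two signals need comparing. A cemented 200 μm fiber samples tissue over roughly hundreds of micrometres, whereas brain displacement is probably a few to ten micrometres through broadly labelled tissue. With a secure connector and slack cable, artefacts of roughly 1% or less are plausible, against evoked signals of roughly several percent. Mechanical jolts also tend to be abrupt, while GCaMP6s rises over hundreds of milliseconds and decays over a second or more. Motion is therefore unlikely to explain a consistent response lasting seconds, although it could contaminate a very weak one.

At 50 μW, tip irradiance is about 1.6 mW/mm². Heating should be negligible, and bleaching over many minutes contributes little within a 15 s trial. Timing also fits: 12 s accommodates a brief stimulus and the indicator's decay. Heat takes longer to become painful than a puff takes to register, so both contact and withdrawal should be marked.

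The plan can run as described. Space trials by roughly a minute or more, longer for heat, synchronize video, and include sham approaches. An isosbestic channel, if available, provides a useful motion check. Calculate the planned z-scores and 12 s integrals per mouse, retaining ΔF/F traces to show response size, and confirm expression and placement histologically. For the maze, detrend and normalize across the session, compare open with closed arms, and align to arm entries.

The likeliest result is increased fluorescence after paw stimulation and air puffs, and probably during open-arm exploration. This would indicate that the cingulate excitatory population is recruited by noxious and aversive events. Bulk recording would not establish pain specificity, separate aversion from arousal, or show that the same neurons respond to each event.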